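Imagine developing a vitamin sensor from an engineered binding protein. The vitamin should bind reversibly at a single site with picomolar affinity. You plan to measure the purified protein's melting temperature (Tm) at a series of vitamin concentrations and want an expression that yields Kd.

Let P be total protein and K the ratio of unfolded to unbound folded protein, calculated from the vitamin-free Tm and unfolding thermodynamics. At the midpoint, unfolded protein is P/2, so bound vitamin is (P/2)(1 − 1/K) and free vitamin is Kd(K − 1). Their sum is the amount added. More vitamin therefore demands a larger K and a higher Tm.

Some picomolar sulfonamides with purified carbonic anhydrase IX at pH 7 break this prediction, flattening at 1:1, and the equation misreads that as looser binding. Your protein needs its own validation.

Test up to 20 equivalents alongside a weaker reversible ligand, keeping solvent equal. Fit normally if the prediction holds, and troubleshoot if both flatten. If the vitamin alone stops at 1:1, set the sum equal to P, giving provisionally Kd ≈ P/(2K) at that Tm for large K.

Next, weaken binding through pH until everything fits, remeasuring the vitamin-free Tm. Multiplying each Kd by both partners' fractions in their binding protonation states should cancel the pH dependence. Accept roughly twofold agreement at a shared temperature, and otherwise use an independent assay.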